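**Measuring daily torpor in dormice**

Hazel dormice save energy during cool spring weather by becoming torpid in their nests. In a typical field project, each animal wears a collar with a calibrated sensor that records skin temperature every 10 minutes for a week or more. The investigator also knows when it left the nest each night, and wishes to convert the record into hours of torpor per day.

Normal temperature must be established first. The mode can fall within prolonged torpor, and skin may still be cool at departure, so either reference can undercount torpor.

Instead, use each animal's complete record to calculate **cutoff = 80th percentile − 3°C**, and total the runs of at least two readings below it.

Always confirm graphically that the percentile lies among warm values. Unless these exceed roughly a fifth of the record, report durations as lower bounds. This convention comes from bats, and validating it requires simultaneous core temperature or metabolic measurements.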